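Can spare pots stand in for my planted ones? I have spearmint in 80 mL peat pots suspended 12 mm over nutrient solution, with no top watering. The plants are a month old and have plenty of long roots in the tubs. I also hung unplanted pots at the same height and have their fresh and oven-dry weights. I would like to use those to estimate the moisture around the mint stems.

Unplanted blanks are a common shortcut, but they lack the roots that can carry water upward. Three or more mint roots pressed together may wick enough to hold peat beyond 70% water by volume while your blanks dry out. Each planted pot can thus start dry and turn wet, depending on whether a bundle forms. View the roots in place, group pots as bundled, separate or unconnected, and oven-dry some from each group. Report group counts and percent water, calculated as 100 × grams lost / 80. Measuring matters because the 70% figure is tentative for mint.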